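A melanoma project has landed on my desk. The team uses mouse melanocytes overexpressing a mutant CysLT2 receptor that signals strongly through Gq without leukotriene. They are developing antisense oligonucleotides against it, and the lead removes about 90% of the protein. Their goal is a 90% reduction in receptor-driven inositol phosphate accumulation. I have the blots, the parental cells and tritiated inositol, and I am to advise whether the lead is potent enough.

The two percentages match, but I cannot assume that one delivers the other. An abundant, highly active receptor may nearly saturate its pathway, leaving most copies with little to add. For US28, the planning rule is that a tenfold protein reduction leaves about half the signal. If our receptor behaves similarly, the lead would leave five times the activity the team wants. That rule has thin support and concerns another receptor, so I need our own calibration.

1. I will titrate the oligonucleotide widely, including doses beyond the point where the band vanishes, alongside untreated cells and a nontargeting control.
2. I will measure protein and signaling in sister wells. Several exposures and a lysate dilution series will give me R, the protein fraction remaining. Missing bands will be recorded as below the detection limit.
3. I will divide inositol phosphate counts by total incorporated label.
4. I will confirm that the parental cells lack the receptor and use them for background. Maximally treated cells will not do, since their leftover receptor may be active.
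5. I will calculate S = (treated − background)/(untreated − background) and plot it against R.
6. I will fit S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau, and inspect the low end closely. If K is near 0.1, reaching S = 0.1 takes about 99% removal, and even that may be optimistic.
7. I will check that a coupling-defective receptor gives background readings, and run a lithium chloride time course to see whether substrate depletion compresses the top of the curve.

My blots measure total protein, so they may not track the surface pool exactly. I will advise judging the lead by measured signaling. If the drop is modest, the receptor may still be the right target, and a knockout would show what complete removal achieves.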